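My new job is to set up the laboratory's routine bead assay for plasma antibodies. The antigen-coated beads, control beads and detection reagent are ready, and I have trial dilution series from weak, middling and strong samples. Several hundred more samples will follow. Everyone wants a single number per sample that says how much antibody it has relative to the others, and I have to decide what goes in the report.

My instinct is to fit EC50s and dismiss the flat upper readings as saturated. But flatness only tells me that a sample has reached its own maximum. Another sample might flatten a thousand times higher with the same midpoint, and I would report them as equal.

So my first task is an overlay with no rescaling. A shared top with horizontal shifts would justify EC50. Widely separated tops would mean that my number must carry height.

I have two candidates for that. One is the area under the control-subtracted curve, taken across the same log dilutions every time. The other is log(antigen signal / control signal) at one bright, reproducible dilution, probably 1/100, because more concentrated plasma invites noise and prozone effects.

Neither is proven for every platform. I will compare both with an independent quantitative assay by Spearman correlation and look for strong samples crowding at one ceiling, which would call for more dilution. If the single reading holds up as well as the area, I can report it as a semiquantitative score and titrate only a positive pool on each plate.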